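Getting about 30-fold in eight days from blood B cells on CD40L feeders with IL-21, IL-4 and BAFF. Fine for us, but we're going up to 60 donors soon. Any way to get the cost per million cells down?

Yes. If you only need cell numbers, I'd try IL-21 alone at about 10 ng/mL. With CD40L feeders and IL-21, IL-4 can reduce viability and yield even at 1 ng/mL, especially when CD40L expression is high, so omitting it may give you more cells for less money. BAFF is often a large share of the cytokine bill and usually adds little over eight days. IL-21 drives much of the proliferation, so cut it cautiously.

The effect of IL-4 may differ with your feeders, so before scaling up, run one small plate with three donors in duplicate. Compare your current recipe with BAFF-free medium containing IL-21 at your usual dose, 10 and 5 ng/mL, each with your usual IL-4 or none, since merely lowering it can hide the gain. Choose on cost per million live B cells at day 8, and check whichever phenotype or function you rely on, since the cytokine balance affects switching and plasmablast formation. If you need IgE switching, keep IL-4 at seeding only, titrate from 0.1 ng/mL and use plentiful low-expressing feeders for better early survival. If BAFF does help, try a quarter of your current dose. For IL-21, I'd settle one step above the lowest dose that works, to leave room for weaker donors.

Bulk buying may save as much again. Get quotes for single lots of cytokines and serum covering all 60 donors plus about 20% for repeats, because large cytokine packs are much cheaper per microgram. Freeze single-use aliquots with carrier protein at -80 °C, and add them only to the medium you need that day. Likewise, irradiate and freeze one large batch of feeders, testing a vial for mycoplasma and B cell growth.

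Look at isolation too, as beads can cost more than cytokines. At 30-fold, ten million cells takes only about 330,000 starting B cells, so five to ten million PBMCs will usually do. Scale the selection reagents down accordingly and freeze the remainder as backup. Running six to twelve donors together also cuts labour and waste.

If you need more cells per donor, replating on fresh feeders for another four days spreads the isolation cost, though you'll get more differentiation. Feeders engineered to secrete IL-21 are worthwhile if you can borrow a line, but I wouldn't build one for just this study. Whatever you choose, fix the recipe before the first donor so that protocol changes don't look like donor differences.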